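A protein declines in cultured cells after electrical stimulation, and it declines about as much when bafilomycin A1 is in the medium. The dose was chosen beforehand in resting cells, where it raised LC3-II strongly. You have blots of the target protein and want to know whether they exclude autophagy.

**Likely problem.** They do not exclude it yet. Stimulation can erase most of the LC3-II buildup caused by bafilomycin, so resting cells can give false reassurance.

**Check.** Using cells that express your protein, cross vehicle and bafilomycin with sham and stimulation. Keep the drug present throughout, for example stimulating during the last two of six hours. Harvest everything as stimulation ends, because markers could rebuild during recovery. Blot LC3-II against a loading control, treating p62 as weaker support. Confirm that the drug raises LC3-II under sham, then calculate:

R = (bafilomycin − vehicle, stimulated) / (bafilomycin − vehicle, sham).

**Interpretation.** If R is near one, read the inhibitor comparison normally. If it is well below one, beyond replicate variation, the block is unverified and the loss cannot be called autophagy-independent.

**Remedy.** Check viability and lysosomal pH. Try another dose, lysosomal protease inhibitors or ATG7 depletion, validating each under stimulation. These remedies are reasoned suggestions, and evidence for the interference itself is limited, so let your own ratio decide.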